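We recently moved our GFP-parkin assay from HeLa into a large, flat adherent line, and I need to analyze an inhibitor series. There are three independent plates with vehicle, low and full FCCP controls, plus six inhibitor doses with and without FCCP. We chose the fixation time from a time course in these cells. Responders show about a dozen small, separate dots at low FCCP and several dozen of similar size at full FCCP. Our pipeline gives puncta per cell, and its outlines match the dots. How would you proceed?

Go ahead with puncta per cell. Counting becomes misleading when cells collect parkin into one or two large masses, which can shrink and dim without disappearing. Your cells make many distinct dots, and stronger depolarization makes more of them, so a partial loss of recruitment has room to appear as a lower count.

Keep the detection settings the same across conditions. Average the counts within each well, including cells with none. On each plate, express the response as 100 × (treated − vehicle)/(full FCCP − vehicle), and plot it against inhibitor concentration. Fit a dose-response curve if the doses span the transition, and estimate uncertainty from the independent plates, since cells in one well are not independent replicates.

Use the wells without FCCP to see whether the compound produces dots by itself. Check cell numbers for toxicity, and glance at the mitochondria at the top doses for changes in clustering. If those checks are clean, a dose-dependent drop in counts supports reduced parkin recruitment at your fixation time.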